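Plating disinfectant-treated drinking water is meant to count mycobacteria. I read that where other bacteria abound, enough survive to make up most of the colonies, so each sample needs its own identification and correction. What I take from this is that enrichment leaves company behind, and the company gets counted.

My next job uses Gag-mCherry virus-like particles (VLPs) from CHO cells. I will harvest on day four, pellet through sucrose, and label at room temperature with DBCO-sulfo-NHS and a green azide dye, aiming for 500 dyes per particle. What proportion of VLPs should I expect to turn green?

I too am following partial purification with unselective detection, which credits the target with its neighbours' signal. Extracellular vesicles are my surviving bacteria, so reaching 500 could make me overrate VLP labelling.

In HEK293 preparations, shared parentage doesn't bring equal reactivity: a vesicle minority can carry practically all the dye, with roughly 5% of VLPs visibly labelled. For CHO cells that is only a suspicion, and I can't borrow the percentage. I'll measure the mCherry-negative fraction by particle tracking, then label mock-transfection vesicles with the same culture history, vesicle concentration and reagents. If that fraction times their dye load reproduces my average, vesicles suffice to explain it. My answer will come from imaging, as double positives divided by all mCherry-positive particles.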